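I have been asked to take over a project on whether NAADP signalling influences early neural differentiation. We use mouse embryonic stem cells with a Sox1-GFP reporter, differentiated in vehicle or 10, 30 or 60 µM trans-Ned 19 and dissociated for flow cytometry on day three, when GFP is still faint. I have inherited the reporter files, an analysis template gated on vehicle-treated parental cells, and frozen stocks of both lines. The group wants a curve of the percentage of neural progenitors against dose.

Before I trust that template, I need to know what a drug-treated cell without GFP looks like. Trans-Ned 19 is fluorescent, and although it is mainly excited by UV, it can show up in the GFP detector with that laser off. More drug would then lift more negative cells past the vehicle cutoff, giving me a tidy false curve in every replicate. Our faint reporter is especially vulnerable. This behaviour has been described by only one laboratory, and there is no correction factor I can borrow, so I need a new run.

1. I will differentiate both lines side by side in vehicle and at 10, 30 and 60 µM, with identical exposure, dissociation, washes and cytometer settings.
2. I will leave the UV laser and its channels unused, and inspect the treated parental cells for added signal in every other detector.
3. I will draw four gates, each at the 99.5th percentile of one parental sample, and score each reporter sample only against the gate for its own dose. This is the step that decides whether the curve means anything.
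4. If we report brightness, I will subtract the median of the corresponding parental sample on a linear scale, since positive cells take up the drug too.
5. As a check, I will put the vehicle gate on each treated parental sample and call the fraction above it f. Using the reporter fraction observed with that same gate, I will calculate (observed − f)/(1 − f). Provided true positives clear the gate, this should roughly match step 3.
6. I will test any surviving effect by measuring Sox1 transcripts and by using another antagonist, such as BZ194 at roughly tenfold higher concentrations. I will also follow proliferation, because slower growth could change the mix of cells.

Until then, I will mark any modest rise in the inherited files as unresolved. If the parental cells turn out not to shift at any dose, I can keep the single gate.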